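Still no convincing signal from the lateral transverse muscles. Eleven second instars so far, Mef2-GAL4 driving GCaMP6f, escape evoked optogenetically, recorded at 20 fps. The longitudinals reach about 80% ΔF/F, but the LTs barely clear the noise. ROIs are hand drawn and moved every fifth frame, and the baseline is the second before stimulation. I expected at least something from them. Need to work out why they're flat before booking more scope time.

I may be missing the LTs' active phase. Larvae roll toward nociceptive input, so if I'm lighting nociceptors from the objective side, I'll mostly see muscles contracting into the C-bend. LTs may instead brighten after leaving it, near the stretched side. I can check the existing movies first:

1. Sort rolls by whether visible muscles enter or leave the bend, and measure LTs separately in each.
2. Measure LTs during forward crawling, when they should activate.
3. Redraw ROIs on every frame for two or three rolls. Five frames is 250 ms, plenty for a narrow LT to leave its ROI.
4. Subtract background and use relaxed, in-focus frames as baseline, since crawling before stimulation could inflate it.

If I lack relaxing views, I'll try Goro activation, which can give both. If LTs respond in crawls but stay flat in both views, I'll report weak recruitment. If they're flat in crawls too, I'll book one short session at higher magnification and 50 fps, with muscle mCherry to check visibility and correct for movement.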